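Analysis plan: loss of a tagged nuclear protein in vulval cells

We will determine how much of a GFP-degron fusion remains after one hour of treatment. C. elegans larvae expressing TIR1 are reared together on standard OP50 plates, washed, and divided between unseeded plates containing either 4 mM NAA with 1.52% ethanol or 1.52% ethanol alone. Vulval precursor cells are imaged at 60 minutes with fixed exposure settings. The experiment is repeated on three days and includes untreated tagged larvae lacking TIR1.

The natural first analysis is to compare fluorescence on NAA directly with fluorescence on the solvent control, and that is appropriate here. High doses of IAA or NAA from ethanol stocks become a nutritional concern when bacteria must grow on the treated agar. Lawns can then be poorer than with water-dissolved K-NAA, and treated worms may get less food than controls. These larvae share one rearing culture and spend the treatment hour on unseeded plates, so there is no lawn to differ. Ethanol is also equal between groups. We will use NAA as planned.

For each animal, we will subtract background from the signal in the vulval precursor cells and divide by that day's mean background-subtracted control signal. We will avoid whole-animal measurements because gut autofluorescence can make depletion look smaller. We will report the fraction remaining for each day, together with the mean and spread across days. Untreated larvae with and without TIR1 will be compared separately to estimate any loss that occurs without auxin.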